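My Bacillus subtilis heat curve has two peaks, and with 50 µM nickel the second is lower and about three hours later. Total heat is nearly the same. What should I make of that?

Most likely the nickel is slowing the second phase of growth without reducing how much the cells eventually metabolise. A lower, later peak with the same total heat means about the same resource was used more slowly. If the first peak is unchanged, that later phase is the more sensitive one, or the nickel takes time to act. Early growth rate alone would miss this, so replot heat flow (P) against cumulative heat (H), which removes delays, and compare each phase with the control.

Two peaks are normal for B. subtilis, and what yours means depends on the cause:

- A substrate switch is my first guess, with the cells using their preferred carbon source and then moving to amino acids or excreted acetate and acetoin. Nickel could delay that adaptation. Changing the amount of the main carbon source should change the heat under the first peak.
- Oxygen limitation is a close second, and the likelier cause in a well-filled, sealed ampoule. The first peak then ends as dissolved oxygen runs out, and the second reflects surface growth or anaerobic metabolism. Halving the fill volume should noticeably change the shape and the heat per mL.

Be careful with the matching totals if the ampoules are sealed. Each mL of air supports only about 4 J of respiration, so if your total is near that limit, both cultures may simply have used all the oxygen, even if their yields differ.

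Next, I'd run 0, 25, 50, 100 and 200 µM nickel with three independent cultures at the same starting OD, plus controls at half volume. Compare the gap between the peaks, which largely removes inoculum differences, along with the height and area of each, integrating until the signal returns to baseline. Take a final OD, and sample parallel ampoules at the dip for glucose if your medium contains it.

If oxygen isn't limiting, try fitting each phase, excluding transitions and tails, to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is cumulative heat at nutrient exhaustion. Lower r0 means a lower maximal rate, and higher Hf means lower apparent nutrient affinity. Report both, since their changes can cancel. The fit is only descriptive and may not suit your curves, so check that it holds when you vary the fitting range.

A gap that widens with dose, beyond the scatter among controls, would support reporting a dose-dependent delay of the second phase, and a progressively lower peak would support slowing. Keep to one batch of medium, because amino acids bind nickel and change the effective dose.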